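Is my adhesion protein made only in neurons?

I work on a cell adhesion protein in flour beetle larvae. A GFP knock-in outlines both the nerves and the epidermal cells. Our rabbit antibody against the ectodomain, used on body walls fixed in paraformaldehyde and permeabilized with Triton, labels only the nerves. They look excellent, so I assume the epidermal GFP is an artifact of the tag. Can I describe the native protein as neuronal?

Not yet, because fixing first can give a false negative in just one tissue. Drosophila Basigin behaves this way. Neurons stain in fixed larvae, while the epidermis stains only if the antibody goes on before the fixative. Your nerves therefore cannot vouch for your epidermis.

Try giving unfixed body walls the primary for 15 minutes at room temperature, starting at 1:100 in detergent-free saline. Do three 3-minute PBS rinses, fix for 18 minutes in 4% paraformaldehyde, then wash, block and add secondary. The rat Basigin antibody reportedly also needs Tween-20 in place of Triton X-100, although that swap alone won't restore epidermal signal.

The evidence is qualitative and rests on that one antibody, so test yours in both orders with both detergents. Include a no-primary sample and keep the imaging settings constant.

If epidermal outlines appear, match the GFP and vanish after knockdown, the native protein is very probably there. Continued absence is less decisive, since live labeling misses intracellular protein and inaccessible epitopes.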